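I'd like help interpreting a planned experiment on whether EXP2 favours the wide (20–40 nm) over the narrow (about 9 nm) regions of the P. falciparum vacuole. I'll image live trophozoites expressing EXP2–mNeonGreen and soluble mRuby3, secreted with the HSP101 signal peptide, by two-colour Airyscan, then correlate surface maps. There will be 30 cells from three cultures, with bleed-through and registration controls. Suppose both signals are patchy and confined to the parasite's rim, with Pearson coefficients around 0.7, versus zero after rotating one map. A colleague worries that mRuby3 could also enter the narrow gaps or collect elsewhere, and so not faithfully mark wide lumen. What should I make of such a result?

The interpretation depends on what sets the brightness of a soluble marker. At roughly 3 by 4 nm, mRuby3 probably can enter a 9 nm gap. However, both gap widths are far below Airyscan resolution, so the signal per unit of surface reports the amount of lumen there. At uniform concentration, a 20–40 nm gap should be roughly two to four times brighter than a 9 nm gap, and any steric exclusion from the narrow regions would increase that contrast. Entry into narrow gaps thus adds a baseline, to which Pearson correlation is insensitive. Reversing the reading would require the reporter to be concentrated several-fold in the narrow regions, and a soluble protein with a cleaved signal peptide has no evident reason to do that.

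Collection elsewhere would matter if reporter in the endoplasmic reticulum, food vacuole or host cytosol dominated the maps. Confinement of both signals to the rim argues strongly against this. The signal peptide also lacks the part of HSP101 that assembles with EXP2, so direct binding is an unlikely source of the correlation.

Shared geometry could also brighten both channels, because a fold or loop puts extra membrane and extra lumen into the same pixel. Such structures would have to supply much of the variance to explain a coefficient of 0.7. Occasional protrusions may contribute, but are an unlikely explanation for patches distributed around the rim, and the existing images can be reanalysed without them. Likewise, a zero after rotation about the optical axis argues against common depth-dependent shading.

The result would be good evidence that EXP2 is enriched in the wide regions of the vacuole, with mRuby3 serving as a graded indicator of lumen width. It would not show that EXP2 is absent from narrow regions or give gap widths in nanometres, but the proposed conclusion needs neither.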